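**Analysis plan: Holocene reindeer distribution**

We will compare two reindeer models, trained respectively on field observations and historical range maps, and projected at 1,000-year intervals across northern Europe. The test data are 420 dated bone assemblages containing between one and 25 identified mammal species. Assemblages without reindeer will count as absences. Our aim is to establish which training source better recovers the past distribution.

Rich fossil assemblages, including those lacking the target species, can lie disproportionately in predicted-suitable areas. Excluding poor ones may therefore reduce specificity, TSS and AUC while increasing sensitivity and precision. Because support for this is limited, we will compare the fractions of rich and poor sites predicted suitable, for presences and absences separately.

With thresholds fixed on modern data, we will score both models at every minimum from one to ten species, reporting counts and prevalence and stopping if either class becomes scarce. We will assess whether their ranking persists, without expecting discrimination to improve.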